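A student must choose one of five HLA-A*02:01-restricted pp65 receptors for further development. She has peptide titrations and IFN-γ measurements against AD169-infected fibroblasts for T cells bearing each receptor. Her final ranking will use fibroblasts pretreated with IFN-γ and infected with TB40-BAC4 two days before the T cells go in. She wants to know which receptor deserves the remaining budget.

**Will the final assay necessarily separate the receptors?**

No. All five could read at background, leaving her to rank noise. Neither pretreatment nor the absence of US2, US3 and US6 guarantees presentation. AD169's unusually large pp65 load probably masks suppression by US11, which TB40-BAC4 retains, so her earlier data cannot predict this signal.

**What should she check before ranking?**

She should read undiluted supernatants and compute (infected − uninfected) / (peptide-loaded − uninfected), running AD169 targets in parallel. Using fibroblasts with both allotypes, she should also test an HLA-C*07:02-restricted IE-1 clone. If that clone and the peptide controls respond, pp65 values near zero suggest poor epitope display and do not justify discarding receptors.

**How can she obtain a useful comparison?**

She can pilot continuous co-culture starting at infection, at multiplicities of 0.1–1, sampling at 24–48 hours. Engineered cells can respond under those conditions, with higher avidity helping. Because laboratories disagree, she should change timing, dose and effectors one at a time with a single stock, and rank only where responses clearly exceed background.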